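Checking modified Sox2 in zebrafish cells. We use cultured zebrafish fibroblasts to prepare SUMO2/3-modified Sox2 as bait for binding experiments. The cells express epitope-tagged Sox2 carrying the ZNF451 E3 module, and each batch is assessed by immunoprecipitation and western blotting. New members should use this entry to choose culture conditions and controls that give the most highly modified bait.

1. Grow transfected cells for 24 to 48 hours without proteasome inhibitors. Although MG132 seems likely to preserve bait, it can leave less of it modified, probably because other proteins hold on to the SUMO2/3 that the module needs.
2. Make control bait with both SUMO-interacting motifs mutated. A single mutant can still acquire SUMO through residual activity.
3. Give a spare well 5 µM ML792 for four hours. This blocks the SUMO E1, so authentic conjugates should disappear.
4. Lyse cold with 20 mM N-ethylmaleimide to stop SUMO proteases, then capture the epitope, because crude lysate can mask modification.
5. Score each batch as SUMO2/3 signal per epitope signal, relative to a noncleavable Sox2-SUMO2 standard. This corrects for recovery and approximates the modified share, though chains exaggerate it.
6. Before scaling up, score small cultures with and without MG132, and use it only if it clearly helps. The default comes from sparse evidence in human cells, findings elsewhere are mixed, and a substrate degraded through SUMO could still benefit.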